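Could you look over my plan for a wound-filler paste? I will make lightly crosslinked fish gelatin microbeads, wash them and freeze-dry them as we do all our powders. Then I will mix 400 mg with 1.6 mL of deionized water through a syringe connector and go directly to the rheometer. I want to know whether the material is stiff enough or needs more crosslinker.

Check your drying before you adjust the crosslinker. Uncrosslinked porcine type A beads wet several times more slowly after high-vacuum drying, even unheated, so they gel late and can look weak. Your gelatin, crosslinking and dryer all differ, so this may not carry over, but one immediate reading cannot tell you.

Split a single washed batch. Freeze-dry half, and leave half thinly spread in ventilated air for 24 hours at 25 °C and about 25% relative humidity. Time how long each powder takes to absorb a 20 µL drop of water.

Next, prepare your paste from each half in two ways, once directly and once after the beads have sat in their water for 60 minutes. Always purge the air, mix for 100 cycles at one per second, and read the modulus promptly at 25 °C, 1 Hz and 0.5% strain.

With no lag, keep freeze-drying. A lag that soaking erases is slow hydration, while one that survives suggests a lasting change. In either of those cases, choose your crosslinker level using air-dried beads.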